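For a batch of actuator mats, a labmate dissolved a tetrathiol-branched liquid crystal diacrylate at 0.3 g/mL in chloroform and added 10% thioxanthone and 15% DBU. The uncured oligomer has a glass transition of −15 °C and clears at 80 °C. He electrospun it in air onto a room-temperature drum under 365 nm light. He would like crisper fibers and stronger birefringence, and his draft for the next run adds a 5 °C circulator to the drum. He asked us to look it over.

The formulation is reasonable, but the next run should use a drum warmed to about 50 °C. At 5 °C the oligomer would still be above its glass transition. It would flow more slowly, but it would probably also take longer to crosslink, and nothing else fixes these fibers. Estimates from generic activation energies can pick the wrong winner in that race. Warmth likely helps by accelerating propagation, freeing reactive ends to meet and reducing oxygen inhibition, so definition and alignment can improve together.

He should heat the surface with an infrared lamp and measure it to confirm that it stays well short of 80 °C. The chamber can remain near 26 °C, with UV at 0.4 W/cm² and a surface speed around 8 m/s.

The size of the benefit is unknown, and chilling itself is untested, so he should include a matching run with the heater off. After a dichloromethane wash, electron microscopy will show whether the fibers stayed separate, and polarized microscopy whether they stayed oriented. X-ray scattering and load-free thermal cycling can then confirm the better condition.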